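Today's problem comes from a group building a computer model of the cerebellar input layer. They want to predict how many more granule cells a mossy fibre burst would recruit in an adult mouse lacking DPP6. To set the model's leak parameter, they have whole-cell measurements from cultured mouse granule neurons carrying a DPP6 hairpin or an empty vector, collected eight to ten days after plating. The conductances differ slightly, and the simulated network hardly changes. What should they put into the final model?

The usual move is to subtract the group means and enter the difference, but that treats a developing neuron as a mature one. At eight to ten days, these cells are still changing electrically. They settle at about two weeks, and DPP6 knockdown then has a much larger effect on conductance. You might object that the controls were the same age. That corrects for drift, but it cannot recover an effect that has not developed, and neither can normalising to capacitance. The model inherits the underestimate.

They need new measurements. First, and most importantly, book days 14 to 18, counted from plating. Plan feeding and spare coverslips accordingly, and get extra cells from extra preparations.

Second, confirm maturity in the controls. With no sodium channel blocker present, they should fire strong trains, and resting potential and input resistance should have stopped trending. With an unfamiliar protocol, pilot both groups near days 10, 14 and 18 before fixing the window.

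Third, interleave the conditions. Use small steps near rest to obtain G = ΔI/ΔV, and record capacitance, resting potential and threshold current.

Fourth, check the phenotype. Expect depolarisation, higher input resistance, a much lower threshold current and unchanged capacitance. Some conductance will remain, so estimate that floor from the cells themselves.

Fifth, check specificity. The control-minus-knockdown current should rectify outwardly and reverse near the potassium equilibrium potential. Sensitivity to pH 6.0, zinc or muscarine should disappear, as expected for loss of a TASK-3-like current. Judge acid by conductance, because it also blocks sodium channels. Hairpin-resistant DPP6 should restore the resting properties.

Only then should they fit the model. Could they simply scale up their old number? No, because the size of the shortfall is unknown. The evidence for this timing is thin, and it does not distinguish older neurons from longer hairpin exposure. Their own pilot is the check on the window.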